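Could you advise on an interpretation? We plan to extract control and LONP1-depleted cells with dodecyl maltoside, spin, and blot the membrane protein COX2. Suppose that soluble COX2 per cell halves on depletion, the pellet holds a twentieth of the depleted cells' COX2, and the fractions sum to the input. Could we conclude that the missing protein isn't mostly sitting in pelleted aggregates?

**Reply:** Most people would worry about losing pellet during washing, but your fractions add up.

You are treating everything that sediments as one thing, which inflates an estimate whenever something else contributes. Colony counts from stagnant tap water overstate mycobacteria like this, because other bacteria grow too. Likewise, gently extracted COX2 can pellet yet be largely released by sonication, probably because it lies in leftover membranes or loose assemblies.

That may happen here, but it would only make the true aggregate share smaller, and your entire pellet is already far too small to hold the missing half. Use your ordinary extraction, and conclude that pelleted aggregates contain little of the missing COX2.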